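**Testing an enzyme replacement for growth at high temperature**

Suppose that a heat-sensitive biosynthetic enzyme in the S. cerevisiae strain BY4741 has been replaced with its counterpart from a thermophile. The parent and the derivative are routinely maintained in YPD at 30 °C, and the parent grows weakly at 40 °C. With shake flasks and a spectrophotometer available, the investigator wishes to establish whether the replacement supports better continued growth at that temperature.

The comparison should be made after growth has stabilised in the heat. During the first day or two, strains of different tolerance may reach similar densities, so a single curve can miss the benefit altogether. Carryover of cell components made at 30 °C is a plausible, though unconfirmed, cause.

Serial passage allows the difference to emerge. Preculture five colonies of each strain individually, and inoculate each into 20 mL of YPD at OD600 0.1. Shake at 200 rpm and 40 ± 0.5 °C. At 24-hour intervals, record the density and subculture into fresh medium:

transfer volume = 0.1 × final volume / measured OD600

Allow seven passages regardless of early similarity. The delay is poorly characterised across strains, so graph every passage and prolong the series while either strain shows a trend. Stability is judged from this graph, without reference to p values.

Finally, reduce each lineage to its mean over a predefined window, typically the last three passages, and compare strains by a two-sided Welch's t-test. A credible advantage recurs in successive passages and in separate lineages.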